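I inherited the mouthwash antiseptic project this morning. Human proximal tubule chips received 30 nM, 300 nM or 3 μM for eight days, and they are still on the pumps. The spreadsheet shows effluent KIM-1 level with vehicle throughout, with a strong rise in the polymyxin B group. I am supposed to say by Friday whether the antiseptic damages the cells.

I can't answer yet. KIM-1 depends on expression and shedding, and it can sit at baseline at tenfold a concentration that kills cells. My polymyxin response vouches only for polymyxin-type injury.

While I still have chips, I'll stain every group with calcein AM, ethidium homodimer-1 and Hoechst, then compare viability per chip: 100 × (nuclei − dead cells) / nuclei. Plastic could be taking up the antiseptic, so I also need LC–MS/MS for parent and metabolites in inlet medium, effluent and lysates. I'll write "no detectable injury" only if viability holds and exposure is confirmed.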